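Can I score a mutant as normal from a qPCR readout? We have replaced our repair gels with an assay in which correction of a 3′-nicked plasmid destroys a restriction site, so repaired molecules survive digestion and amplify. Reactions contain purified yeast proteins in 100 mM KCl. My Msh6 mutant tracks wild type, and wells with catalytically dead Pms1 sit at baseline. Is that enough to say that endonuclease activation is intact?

Not yet. qPCR counts whatever the reaction produced, and at 100 mM KCl a poor activator can produce a full yield through real Mlh1-Pms1 incision. Your baseline wells would look the same either way. The defect may emerge only around 140 mM.

Lay out the plate with mutant and wild type at both 100 and 140 mM. Work out each stage's total as Σ(stock salt × volume added)/well volume, protein stocks included. Clean up the DNA afterward so that the salt difference cannot affect digestion or amplification.

At exactly those totals, also run reactions lacking Exo1, RPA and polymerase for thirty minutes, and measure incision by probing the nicked strand after a denaturing gel.

Convert Cq values to amounts, then take (mutant − background)/(wild type − background) per condition over at least three experiments. A lower ratio at higher salt is your warning. Support for 140 mM specifically is limited, so back off if your wild type loses activity. Check a clean result genetically, too.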